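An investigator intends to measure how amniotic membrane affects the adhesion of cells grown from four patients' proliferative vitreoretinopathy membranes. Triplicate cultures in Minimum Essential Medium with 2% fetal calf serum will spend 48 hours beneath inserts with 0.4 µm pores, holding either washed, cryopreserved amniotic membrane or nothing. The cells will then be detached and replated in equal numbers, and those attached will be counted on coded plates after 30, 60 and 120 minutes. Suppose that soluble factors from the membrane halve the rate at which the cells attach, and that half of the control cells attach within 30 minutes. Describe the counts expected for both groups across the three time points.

The count reflects how many plated cells have attached firmly enough to survive rinsing, so it depends on both attachment speed and the fraction capable of attaching. In the simplest model, nearly all cells are capable and attach at a constant rate. A control half-time of 30 minutes then becomes 60 minutes when the rate is halved, provided the effect persists through replating. If the membrane did nothing, the two curves would coincide.

Toxicity could also lower the count, since dead cells plated as part of an equal number would never attach. However, mimicking the expected 30-minute result would require roughly 40% of the replated treated cells to be incapable of attachment. That is unlikely here. Washing removes most cryoprotectant, the insert prevents contact damage, and both groups experience the same low serum. Cells that died and floated during exposure would also largely be discarded before harvesting.

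The time course helps to separate these explanations. A loss of that size, with survivors attaching normally, would give about 29%, 44% and 55%, approaching a ceiling near 60%. Slower attachment by healthy cells would keep climbing towards the control value. A dye exclusion count at replating would confirm viability, but nothing described suggests that death would dominate.

For every 100 cells plated, the expected control counts are therefore about 50, 75 and 94 at 30, 60 and 120 minutes, against about 29, 50 and 75 after membrane exposure. Treated counts will be roughly 59%, 67% and 80% of control, with the largest absolute gap, about 25 cells, at 60 minutes. Patients' cultures may differ in their exact plateaus, but the treated cells should take twice as long to reach a given count and gradually catch up as the controls level off.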